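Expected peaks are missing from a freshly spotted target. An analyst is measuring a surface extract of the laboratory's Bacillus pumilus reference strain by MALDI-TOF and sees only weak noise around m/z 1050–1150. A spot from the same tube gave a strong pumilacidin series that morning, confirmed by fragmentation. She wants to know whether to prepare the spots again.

Yes, prepare them again and treat this as an ordinary measurement fault. A missing lipopeptide can reflect the strain's biology when production has only been inferred from a species name or gene cluster, since some reference strains make none that can be detected. Pumilacidin can also be overlooked when only supernatant is measured. Here the very same extract has already given confirmed pumilacidin, so both the strain and the fraction are suitable.

Check that the instrument is in positive reflector mode with the correct mass range, and measure a peptide calibrant. If that is also weak, examine the matrix, target seating and laser setting. If it is normal, make sure the extract has not dried or precipitated, mix it, and spot it on a clean position with fresh cyano-hydroxycinnamic acid. Let it dry fully and collect from several areas, because crystals form unevenly.

Resume the run when the 14 Da series returns. There is no need to screen other strains or media, or to reidentify the culture.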